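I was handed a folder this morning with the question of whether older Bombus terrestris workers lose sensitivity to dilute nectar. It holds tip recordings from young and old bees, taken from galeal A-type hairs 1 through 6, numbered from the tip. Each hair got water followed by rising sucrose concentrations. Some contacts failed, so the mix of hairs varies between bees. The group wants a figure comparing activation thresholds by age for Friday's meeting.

A quick pooled analysis could pass off a difference in water firing as an effect of age. Hairs 4–6 respond more to water than hairs 1–3, and I cannot sort those spikes from the main sugar neuron's. Left uncorrected, they could make whichever group has more of those hairs look more sensitive.

Could I subtract the blanks? Nonstimulating sugars silence water firing above roughly 10 mM. If sucrose does too, the difference I calculate is sugar spikes gained minus water spikes lost, and the threshold may come out too high. An additive position term also assumes a fixed offset, so it will not help.

Here is my plan.

1. I will use hairs 1–3 in every bee and set the rest aside, fixing this before I open the sucrose traces. The evidence for the pattern is thin, so I will plot water counts by position at both ages. I will also request a lactose series to see how the remaining background behaves.
2. I will check in the log that demineralized water came first and that contacts were at least three minutes apart.
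3. I will count from 0.1 to 1.1 seconds after each contact artifact.
4. I will assign spikes by timing, since shape is unreliable. Isolated spikes and bursts with 5–10 ms intervals stay. A doublet under 2.5 ms includes another neuron's spike, which goes.
5. Keeping hairs separate, I will fit `spikes ~ concentration + (1|bee) + (1|bee:hair)` for each age, with concentration as a factor and an error distribution chosen from residual checks.
6. I will plot each group's lowest concentration significantly above water after multiplicity correction, together with the next step down.

Different thresholds alone do not establish an age effect, so I will also test an age-by-concentration interaction on the same hairs. My caption will say that these sensory thresholds need not match what a feeding bee can detect.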